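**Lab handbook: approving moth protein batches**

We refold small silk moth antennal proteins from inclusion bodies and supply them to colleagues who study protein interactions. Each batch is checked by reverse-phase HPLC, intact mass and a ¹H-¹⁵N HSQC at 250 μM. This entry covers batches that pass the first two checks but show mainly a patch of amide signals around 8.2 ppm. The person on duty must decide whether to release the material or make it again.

1. **Hold the batch.** Folded protein can look denatured when it aggregates, because slow tumbling erases core signals. Our other checks miss noncovalent aggregates.
2. **Count backbone signals.** Expect the chain length minus prolines minus one. A large deficit points to broadening or overlap.
3. **Rerun at about 20 μM, then titrate CHAPS into that tube to roughly 10 mM.** This is the deciding step, since both treatments can loosen aggregates. Keep pH and temperature steady for comparison. Use many more scans and low contours, because signals will be weak.
4. **Recount after each addition.** Many new dispersed peaks justify keeping the batch, although they do not prove correct disulfides. Note the mildest condition giving a nearly full count. Evidence for this recipe is sparse, so confirm size changes by light scattering.
5. **Reconsider refolding if a nearly full, sharp set stays bunched.** Disorder is then likelier.
6. **Warn recipients that detergent may mask binding.** They should also add unlabeled protein to its labeled partner without CHAPS, watching for fading or moving peaks alongside a nonbinding control.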